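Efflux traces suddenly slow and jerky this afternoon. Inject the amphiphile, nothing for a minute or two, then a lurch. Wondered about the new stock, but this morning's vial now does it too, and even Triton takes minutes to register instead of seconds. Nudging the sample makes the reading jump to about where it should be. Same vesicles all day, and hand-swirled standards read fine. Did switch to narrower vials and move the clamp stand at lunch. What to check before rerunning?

Your sample has most likely stopped being stirred properly. Slow Triton and a reading that catches up when nudged both point to poor mixing, and either lunchtime change could cause it. Check these in order:

1. The vial may be off the stirrer's centre now that the stand has moved. Recentre it just above the plate, confirm the stirrer is on, and watch the bar with the electrode in place.
2. The bar may be catching in the narrower vial. Use a smaller bar or return to the old vials.
3. The electrode may be obstructing the bar or trapping your addition near the surface. Leave a few millimetres above the bar, keep the sensor and reference junction submerged, and inject well below the surface.

For a quick test, add a little concentrated NaCl to your usual volume of external buffer without touching the vial. The reading should settle within seconds. If it still lags after centring, repeat in an old vial, where a fast response identifies the narrow vials as the problem. If both lag despite visible circulation, dislodge any bubble on the electrode tip, then check the reference filling level and cable.

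Once Triton registers promptly, repeat one of this morning's runs and mark the stand's position with tape. Rerun this afternoon's samples, because those rates reflect mixing.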